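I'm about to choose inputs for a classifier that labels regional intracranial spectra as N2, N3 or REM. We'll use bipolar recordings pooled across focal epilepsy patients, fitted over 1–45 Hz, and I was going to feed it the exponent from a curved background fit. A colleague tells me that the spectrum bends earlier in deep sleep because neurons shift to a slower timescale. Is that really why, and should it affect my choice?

A changed timescale is possible, but it has not been demonstrated. Extra slow-wave power could also lower the fitted bend, or knee.

Either way, change your input. The exponent χ from log10 P(f) = b − log10(k + f^χ) is almost identical across your three classes. If you keep that fit, use knee frequency, k^(1/χ), which is distinctly lowest in N3, and report the curved and straight-line exponents with it.

For labeling alone, the straight-line exponent does about as well and separates all three classes. Set k to zero and train on that exponent.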